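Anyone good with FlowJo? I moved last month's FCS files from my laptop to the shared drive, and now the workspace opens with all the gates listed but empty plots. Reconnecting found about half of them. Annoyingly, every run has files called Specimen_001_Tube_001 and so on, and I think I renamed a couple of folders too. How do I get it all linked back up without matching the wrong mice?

Your gates are almost certainly safe, and FlowJo has just lost the file paths. Don't trust the half that reconnected yet, though, because with identical filenames it may have picked up tubes from the wrong run. Make a backup of the workspace before saving anything, and leave the FCS filenames alone.

The safest fix is to recreate the old paths. If the originals are still on your laptop, in its bin or in a backup, restore them and open a version of the workspace saved before you reconnected. Otherwise, open a copy of the .wsp in a text editor and search for "uri=" to see where each sample used to live, including the old folder names. Copy each run back to that location.

To establish which run is which, load the moved files into a blank workspace and add the keywords $DATE, $BTIM and $TOT as columns, plus EXPERIMENT NAME and GUID if present. Date, start time and event count together identify a tube whatever its folder is called. Compare them with the keywords stored in your oldest workspace copy, then use your lab notes to confirm the mouse.

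To link directly to the shared drive, find and replace the old folder paths in a copy of the .wsp, one run at a time. Follow the existing format, including %20 for spaces. You can also reconnect within FlowJo, pointing it at one run's folder at a time, but check what else it relinks. Either way, verify every sample and compare a few gate frequencies with an earlier export.

If it stays tangled, import each run into its own group in a new workspace and copy the gates over, checking compensation and any gates you adjusted for individual mice. Once it's right, save an ACS archive, which bundles the workspace and data so they move together.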